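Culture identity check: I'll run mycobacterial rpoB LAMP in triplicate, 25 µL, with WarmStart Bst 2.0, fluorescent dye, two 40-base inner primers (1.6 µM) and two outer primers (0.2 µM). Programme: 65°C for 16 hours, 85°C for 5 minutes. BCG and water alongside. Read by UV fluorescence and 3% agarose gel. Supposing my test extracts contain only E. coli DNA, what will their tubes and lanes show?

I'll start with the DNA going in. E. coli has its own rpoB, but LAMP needs six suitably matched regions in the right arrangement, so true cross-amplification with mycobacterial primers seems unlikely.

The genome isn't the only possible template, though. Each inner primer contributes 40 pmol, or about 2 × 10^13 molecules, long enough to fold or pair transiently. Bst can extend those structures, and a rare product that primes itself will then amplify exponentially. WarmStart prevents this during setup but offers no protection at 65°C. Such background often emerges within roughly one to a few hours. To stay negative for sixteen, these primers would have to be exceptionally clean.

Where does that product go? It accumulates towards the same reagent-limited plateau as genuine product. Heating to 85°C stops the enzyme but leaves the DNA, the dye reports it regardless of sequence, and the gel spreads it into a smear or ladder.

I therefore expect most or all E. coli tubes to fluoresce, with smeared or ladder-like lanes, and the water controls to do the same. BCG should be positive too, perhaps with different band spacing, but the run would not establish identity. I would follow BCG, E. coli and water over time and choose a cutoff after BCG rises but before the negatives do, probably around 60 to 90 minutes without loop primers. A melt curve or diagnostic restriction digest could then check that positives match the BCG product.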